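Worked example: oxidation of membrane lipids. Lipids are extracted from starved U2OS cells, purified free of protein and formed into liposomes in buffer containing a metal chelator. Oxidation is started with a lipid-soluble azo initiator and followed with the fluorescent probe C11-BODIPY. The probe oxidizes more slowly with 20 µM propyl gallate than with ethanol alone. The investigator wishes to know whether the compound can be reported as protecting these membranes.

An antioxidant result should be read in light of what the reagent removes and what it produces. Propyl gallate can mislead when a system releases superoxide and responds to H₂O₂. In intact starved U2OS cells, for example, it enhances filopodia formation, probably by converting the first species into the second. Questions of that kind call for catalase, with and without the compound, and for H₂O₂ addition to fed cells.

The present preparation contains purified lipid, with no oxidase and no signaling machinery. Its initiator decomposes thermally and starts a chain reaction carried by lipid peroxyl radicals, which phenolic antioxidants intercept. The ordinary interpretation therefore holds, and slower oxidation indicates protection.

Proceed with the standard analysis. Match the ethanol in all samples, check that the compound does not itself alter probe fluorescence, and subtract the rate measured without initiator. Calculate fractional protection as 1 − (rate with compound / rate with vehicle), using the same early interval in independent preparations. Report the value as protection against radical-driven oxidation in these liposomes.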